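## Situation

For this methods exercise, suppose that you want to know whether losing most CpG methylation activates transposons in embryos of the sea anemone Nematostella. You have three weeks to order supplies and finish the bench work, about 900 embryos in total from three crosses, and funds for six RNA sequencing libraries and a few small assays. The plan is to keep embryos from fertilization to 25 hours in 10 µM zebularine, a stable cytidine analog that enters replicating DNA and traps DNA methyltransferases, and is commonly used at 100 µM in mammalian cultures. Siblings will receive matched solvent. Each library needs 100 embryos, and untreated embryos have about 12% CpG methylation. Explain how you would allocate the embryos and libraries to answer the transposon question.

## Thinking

The easy split is a treated and a solvent library from each cross, using 600 embryos and leaving 300. But that only answers your question if most methylation disappears, say from 12% to below 4%, so let's see whether it would.

Is there enough replication? Two rounds without maintenance would give 3%, and these embryos go through ten or so in a day. Time is fine, and the drug is stable.

What bothers me is the competition. Zebularine must be phosphorylated, converted to the deoxy form and incorporated in place of cytosine before it traps anything. I know that route is inefficient in mammalian cells, where 100 µM for days often gives only partial loss. We would use a tenth of that against an egg probably stocked with nucleotides and methyltransferase. If maintenance stays 98% efficient per division, ten divisions still leave about 10% methylation. Silent transposons would then tell us nothing, and the libraries would be gone.

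Could we just raise the dose? Perhaps, but trapped enzymes are DNA lesions, and damage or delayed development could alter transposon expression by themselves. I'd rather use GSK-3484862, which I know as a direct DNMT1 inhibitor needing neither activation nor incorporation. The enzyme is conserved, so it is a good bet, though its potency in your embryos needs measuring.

I'm fairly confident that the zebularine plan would fall short, so order the direct inhibitor now. In week one or early week two, use about 180 embryos from the first cross, in six groups of 30, for solvent and five doses spanning roughly 1 to 50 µM. Measure global methylation at 25 hours with a quick assay such as mass spectrometry, and choose the lowest dose removing most of it with normal development.

That pilot leaves too few siblings for a pair unless we divide unevenly, so take 200 more from a repeat spawning of those parents and 200 from each other cross, keeping 120 spare. Sequence three treated and solvent pairs, provided DNA from those same lysates confirms the loss.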